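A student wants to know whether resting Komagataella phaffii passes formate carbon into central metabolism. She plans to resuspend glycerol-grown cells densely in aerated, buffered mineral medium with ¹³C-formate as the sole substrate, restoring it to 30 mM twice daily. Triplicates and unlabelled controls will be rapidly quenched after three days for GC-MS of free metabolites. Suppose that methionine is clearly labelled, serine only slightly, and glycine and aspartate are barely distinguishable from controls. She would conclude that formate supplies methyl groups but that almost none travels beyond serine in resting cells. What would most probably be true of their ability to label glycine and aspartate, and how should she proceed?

Labelled methionine would tell me that formate enters the cells and reaches the folate pool, so failed uptake is out. Rapid quenching and unlabelled controls deal with handling artefacts and natural abundance. But would glycine and aspartate necessarily look labelled if the cells could make them from formate?

Serine can acquire label from methylene-tetrahydrofolate and existing, unlabelled glycine. Labelling glycine directly requires the glycine cleavage system to run backwards, using methylene-tetrahydrofolate, ammonia, NADH and CO₂. This yeast has the enzymes, and formate oxidation provides NADH and CO₂. Aeration could strip the CO₂, although a dense, repeatedly fed suspension should partly replace it. That CO₂ is itself labelled and can enter oxaloacetate through pyruvate carboxylase, so I would expect some aspartate labelling even without any flow through serine. Its absence makes me suspect the measurement conditions.

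The single sample comes after three days on a substrate that doesn't support growth. By then, autophagy, protein breakdown and reserve mobilisation could be supplying unlabelled carbon to the free amino acid pools while biosynthesis winds down. Those pools turn over, so they keep no cumulative record, and enrichment could rise early and then fall despite fresh formate. Methionine could remain conspicuous because its small pool is continually remethylated. With serine only slightly enriched, further dilution would hide anything downstream.

I therefore think the cells most probably can label both glycine and aspartate, at modest levels, and that the late endpoint risks concealing it. I'm more confident that her negative conclusion is unsafe than about when labelling peaks. She should run the same incubation as a time course, sampling at roughly 2, 6, 24, 48 and 72 hours and recording pool sizes alongside fragment enrichments. I'd include one parallel arm under air with about 5% unlabelled CO₂, which should favour reductive glycine synthesis while diluting label that arrives merely by refixation of oxidised formate.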